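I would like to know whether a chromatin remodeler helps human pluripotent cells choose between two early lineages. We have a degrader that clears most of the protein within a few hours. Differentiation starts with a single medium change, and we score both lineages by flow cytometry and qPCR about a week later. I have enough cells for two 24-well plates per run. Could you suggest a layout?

Most people would add the degrader with the differentiation medium, since it acts so quickly. That can give a false negative. Cells receive the cue while some protein remains, and the chromatin it maintained may persist after it has gone.

Make your main comparison vehicle against degrader begun 24 hours before the cue and renewed daily until harvest. At the medium change, use spare wells to confirm that the target is gone and that OCT4 and NANOG remain.

Then vary one end of treatment at a time:

1. Start on day 0, 1, 2 or 3 and treat to the end, to learn how late depletion can begin.
2. Start on day −1 and wash out on day 0, 1, 2 or 3, confirming protein recovery, to learn how long it must last.

Gate lineage markers jointly, and choose the shortest window that matches continuous treatment. The 24-hour lead rests on BRG1 in one neural induction system, so let these arms set your own timing. Confirm any effect with a knockdown established before differentiation.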